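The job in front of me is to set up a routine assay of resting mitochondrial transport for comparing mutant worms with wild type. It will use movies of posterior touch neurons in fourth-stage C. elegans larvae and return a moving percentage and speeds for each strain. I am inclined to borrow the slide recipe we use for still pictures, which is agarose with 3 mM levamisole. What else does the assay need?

The slide recipe has to change. That much levamisole makes mitochondria in these cells about twice as likely to be moving as under drug-free membrane restraint, even with the device held constant. My resting values would include a large drug response.

I also think the drug is the probable reason that anterograde speed is lower on levamisole pads. I would blame the mount instead if treated and untreated worms had matching speeds in the same device. And I will take the membrane value only as a working reference. If gentler trapping raised the moving fraction, I would conclude that pressure was holding it down and use as little as possible.

For the assay, I need a flexible PDMS silicone membrane, initially at 14 psi, with pressure, axon segment and movement cutoff shared by all strains. In each strain I will verify that jitter is below the cutoff and tiny, dim movers are equally visible. Each worm gets its own moving/total value, with directional speeds reported separately. I will make drug-free trapping the standard.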